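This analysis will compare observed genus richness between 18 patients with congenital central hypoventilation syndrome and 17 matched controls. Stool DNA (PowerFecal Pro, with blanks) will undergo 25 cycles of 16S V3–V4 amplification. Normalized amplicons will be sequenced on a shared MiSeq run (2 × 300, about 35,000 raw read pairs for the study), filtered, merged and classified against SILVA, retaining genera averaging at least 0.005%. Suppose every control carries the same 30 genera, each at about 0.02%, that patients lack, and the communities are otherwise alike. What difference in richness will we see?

Let's start with how many reads each person gets. We have 35,000 raw pairs for the whole study, so 35 people receive about 1,000 each. If roughly 70% survive filtering and merging, we keep about 700. A genus at 0.02% is one read in 5,000, so we expect just 0.14 reads from it in each control. Its chance of appearing at least once is about 13%, and we therefore detect roughly four of the 30 genera per control, with a different handful in each.

Next we can check whether the abundance filter removes those. Averaged over patients and controls, each genus sits near 0.01%, above the 0.005% cutoff. However, with about 24,500 usable reads overall, that cutoff effectively demands two reads, and each genus is expected to yield only about 2.4 across all controls. Those seen just once are dropped, trimming the difference to around 3.5. Any denoising that discards singletons within samples would remove most of the remainder. Sampling is thus the main loss, and normalizing the amplicons only spreads the shortage evenly.

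Now we set that signal beside the scatter. If observed richness has a standard deviation of roughly five to eight genera between people, the standard error of the group difference is about two to three, nearly as large as the signal itself.

We should expect controls to show only about three or four more genera on average, possibly fewer, and the difference could easily be nonsignificant despite a true gap of 30. To detect each genus 95% of the time, we need about 15,000 usable reads per person, or roughly 750,000 raw pairs overall. We should confirm that 35,000 really is the study total and, if so, resequence. At 35,000 pairs per sample, well within a MiSeq run's capacity, we would recover nearly all 30.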